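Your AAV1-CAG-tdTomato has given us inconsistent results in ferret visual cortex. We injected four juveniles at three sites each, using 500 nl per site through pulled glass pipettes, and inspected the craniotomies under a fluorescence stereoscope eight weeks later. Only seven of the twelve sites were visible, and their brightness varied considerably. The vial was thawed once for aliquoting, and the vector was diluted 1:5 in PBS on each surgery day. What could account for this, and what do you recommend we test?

The likeliest explanation is uneven tissue regrowth hiding the label. Over eight weeks, juvenile ferrets can form thick dura and new bone, and growth can shift sites under the craniotomy edge. Next comes variable delivery through clogging, reflux or excessive depth. Vector loss in dilute PBS is third, and a single thaw for aliquoting is unlikely to matter.

Start by reimaging one animal with the overlying tissue removed, then section through all three sites. Strong labeling in sections at a previously invisible site means it was obscured or too deep. A track with few labeled cells suggests failed delivery. Also check your records: variation within animals favors regrowth or delivery, whereas variation by surgery day points to dilution or storage.

For the next injections, use beveled 20 to 30 µm tips at two depths, around 300 and 600 µm. Deliver 50 to 100 nl/min, confirm that the meniscus moves, and wait five minutes before withdrawing. Dilute just before use in PBS with 0.001% Pluronic F-68, using low-binding tubes on ice. Photograph each site against the vessels, and inspect at three to four weeks if your design allows.

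If sections are uniformly weak, compare undiluted and 1:5 vector in one animal, and titer the stock and leftover dilution by qPCR. Should the stock also perform poorly, send us the lot number and images.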